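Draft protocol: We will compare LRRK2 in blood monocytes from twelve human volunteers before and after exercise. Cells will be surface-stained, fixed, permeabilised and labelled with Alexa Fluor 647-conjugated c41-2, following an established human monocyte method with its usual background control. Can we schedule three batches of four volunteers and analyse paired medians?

Comments: Reusing a stain invites the question of whether the new sample is weaker than the original, since scarce targets can disappear into background. With wild-type mice, that could undo this schedule. Their cultured macrophages hold about one-fifth of the human LRRK2 level, probably explaining why mouse flow studies may need Lrrk2 BAC transgenics alongside knockouts.

That problem requires a drop in abundance from the cells on which the method works. Yours are those very cells, human monocytes, so proceed as drafted.

1. Keep each volunteer's two samples in one batch.
2. Hold antibody concentration and cytometer settings constant.
3. Subtract background from each monocyte median, and analyse the twelve paired differences.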